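It is easy to read a nonfluorescent fibroblast as a resting one. Yet in mouse hearts shortly after infarction, a reporter for the activation protein αSMA misses most cells containing that protein, probably through delay. Later the two agree well. A label's completeness belongs to the conditions under which it was measured.

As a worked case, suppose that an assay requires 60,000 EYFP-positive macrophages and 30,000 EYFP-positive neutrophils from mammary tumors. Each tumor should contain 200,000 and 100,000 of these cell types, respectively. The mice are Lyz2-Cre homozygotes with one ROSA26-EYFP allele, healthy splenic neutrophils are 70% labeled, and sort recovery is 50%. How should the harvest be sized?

The available labeling rate comes from different conditions, and a marker that catches most cells in one setting may miss most in another. The spleen resembles the later heart, while the tumor may resemble the early one. Borrowing 70% would make one mouse seem sufficient, risking an unfilled assay.

In mammary tumors, Lyz2-Cre labeling can fall to roughly 0.5 for macrophages and 0.2 for neutrophils, despite homozygosity. The cause is unknown, and no later harvest is known to help. Multiplying cells by labeled fraction and recovery gives 50,000 macrophages and 10,000 neutrophils per mouse, so provisionally pool three mice.

Because reports conflict, replace these fractions with pilot values from the intended endpoint. Define each population by surface staining, then measure EYFP against a Cre-negative tumor-bearing control. Include blood and lung, using alveolar macrophages, which should be nearly all labeled, as the positive control.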